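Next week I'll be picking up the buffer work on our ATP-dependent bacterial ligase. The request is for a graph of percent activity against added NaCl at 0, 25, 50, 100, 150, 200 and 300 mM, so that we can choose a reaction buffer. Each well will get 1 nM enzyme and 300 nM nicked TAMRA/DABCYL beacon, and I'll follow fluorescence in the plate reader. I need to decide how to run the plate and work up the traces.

The trouble I associate with this substrate comes when its concentration is varied to get Km and kcat. From roughly 300 nM upward, the signal can lag and apparent rates can sink without any inhibition showing on a gel, and fitting those points gives misleading constants.

This job holds the beacon at 300 nM throughout and asks only how one salt condition compares with another. That concentration is workable for relative comparisons, so I can run an ordinary salt profile. It calls for neither a substrate titration nor a gel.

1. I'll prepare one master mix giving final concentrations of 300 nM beacon, 0.1 mM ATP and 10 mM MgCl2 in our usual buffer.
2. I'll dispense it into triplicate wells for the seven NaCl levels, making up the volumes with water so that only salt differs.
3. For the normal conversion from signal to product, I'll include enzyme-free dilutions of nicked and sealed beacon in the matching buffers. The sealed form has one unbroken strand where the substrate has two short ones.
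4. Once the plate is at assay temperature, I'll add ligase to 1 nM and record every 5 seconds, working in batches small enough for the reader to keep pace.
5. I'll take the initial fluorescence slope by the same rule for every well. Dividing it by the sealed calibration slope minus the nicked calibration slope, both from the linear range, gives the rate.
6. I'll average the replicates and calculate percent activity as 100 × mean rate at that salt level / highest mean rate.

The graph will show percent activity against added NaCl, with the replicate spread as error bars and the beacon concentration in the legend. I'll run the plate as requested and recommend the salt range where activity is highest.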